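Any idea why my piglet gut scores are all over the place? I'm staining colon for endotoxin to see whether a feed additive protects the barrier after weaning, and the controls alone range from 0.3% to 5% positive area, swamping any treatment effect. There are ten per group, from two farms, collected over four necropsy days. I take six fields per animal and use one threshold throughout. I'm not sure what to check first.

My first suspect is luminal endotoxin getting into the measurement. Colon contents are full of it, so a little adherent mucus or a few filled crypts could turn 0.3% into 5%. Open the threshold overlays for your three highest and three lowest controls. If the signal is on the surface or inside crypts, outline lamina propria only and rescore.

Next, plot the controls by necropsy day, staining run and farm. A day or run pattern suggests differences in time to fixation, fixation length or stain development, which one threshold can't correct. Restain those six together with a no-primary control. If they converge, restain the study in balanced batches with a shared reference section. A farm pattern may be real biology, so include farm and day in the model, provided treatments were represented within each. Check days since weaning too, as the barrier changes quickly then.

If fields within each piglet disagree widely, six is too few for such a patchy signal. Scan whole sections or take about twenty systematically spaced fields, blind to treatment.

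If the spread survives all that, it's probably real, and ten per group will reveal only a large effect. Report the effect with its confidence interval, and add claudin-3 staining on the same blocks as an independent barrier measure.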